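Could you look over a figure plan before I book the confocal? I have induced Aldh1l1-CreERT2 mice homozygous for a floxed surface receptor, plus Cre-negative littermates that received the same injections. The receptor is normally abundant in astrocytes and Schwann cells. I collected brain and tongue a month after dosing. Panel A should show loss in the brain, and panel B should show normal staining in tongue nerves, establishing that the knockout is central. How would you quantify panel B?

Plan for panel B to show a decrease. Tongue Schwann cells can express Aldh1l1, and this driver can lower floxed proteins in those nerves, so you cannot assume a purely central knockout. Co-stain your tongues for Aldh1l1 and S100. Then trace bundles in the S100 channel, measure receptor intensity above background, and compare genotypes using each animal's mean. The evidence is too narrow to predict how far your receptor will fall. If it does fall, report the peripheral loss and keep Schwann cells among the explanations for any phenotype.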